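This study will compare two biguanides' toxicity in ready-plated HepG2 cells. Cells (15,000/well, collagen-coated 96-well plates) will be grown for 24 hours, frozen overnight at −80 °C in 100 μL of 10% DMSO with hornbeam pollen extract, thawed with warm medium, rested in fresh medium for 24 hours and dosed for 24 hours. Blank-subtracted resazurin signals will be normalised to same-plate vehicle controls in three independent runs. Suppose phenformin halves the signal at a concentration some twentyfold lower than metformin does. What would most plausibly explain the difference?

The signal begins with the cells that survive freezing. Pollen extract nucleates ice at a relatively warm temperature, limiting the supercooling that damages cells in small wells. The extract and DMSO are largely removed with the medium change, along with detached cells, and normalising to same-plate vehicle controls accounts for the general loss.

The survivors might still carry stress that makes them easier to kill. However, they have 24 hours to recover, and both drugs meet cells with the same history and act chiefly on the same target, mitochondrial complex I. Residual stress could shift both curves somewhat, but to create this result it would have to sensitise cells about twentyfold more to one biguanide than to the other, which is implausible.

Each drug must next travel from the medium to the mitochondria. Both are cations at physiological pH. Metformin is very hydrophilic and relies heavily on transporters such as OCT1, which HepG2 cells express poorly, so it enters slowly. Phenformin's phenethyl group makes it more lipophilic, helping it cross membranes, accumulate in mitochondria and inhibit complex I at lower concentrations.

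Finally, cells reduce resazurin to fluorescent resorufin. Respiratory inhibition can alter that reduction and slow proliferation without killing cells, so half the signal need not mean that half the cells have died. This applies to both drugs through their shared mechanism, and so affects the name given to the endpoint much more than the ratio.

The most plausible explanation is that phenformin really is the more potent mitochondrial inhibitor, through better entry into cells and mitochondria and stronger inhibition of complex I. A roughly twentyfold gap fits the established pharmacology and would be expected in unfrozen cells too. It should be reported as a difference in potency for lowering resazurin-reducing activity after 24 hours.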